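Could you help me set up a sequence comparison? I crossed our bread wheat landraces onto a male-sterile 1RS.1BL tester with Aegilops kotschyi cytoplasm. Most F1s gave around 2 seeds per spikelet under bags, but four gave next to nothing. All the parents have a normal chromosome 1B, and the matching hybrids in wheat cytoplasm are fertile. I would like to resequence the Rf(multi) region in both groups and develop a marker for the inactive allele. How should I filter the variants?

Your four "inactive" landraces still have 1BS, and their label rests on the F1 alone. In kotschyi cytoplasm, a functional Rf(multi) can give an almost sterile F1 and then restore normally at the same dose one generation later. You might be comparing restorers with restorers. The fertile controls show that the cytoplasm is involved, but they do not trace the failure to 1BS.

Settle the groups before paying for sequencing.

1. Pollinate each of the four F1s with the 1RS.1BL maintainer.
2. Use markers to keep the offspring with one 1B and one 1RS.1BL, about half of them.
3. Grow these beside a known single-dose restorer, the sterile tester and wheat-cytoplasm controls, and count seeds per spikelet on bagged heads.
4. Move any landrace whose carriers approach the single-dose control, normally about 2, into your restoring group. This is the likeliest result.
5. Accept an inactive allele only if sterility survives further backcrosses and a second tester.

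Then filter for variants that separate confirmed nonrestorers from restorers. If all four recover, this panel has no inactive allele to tag.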